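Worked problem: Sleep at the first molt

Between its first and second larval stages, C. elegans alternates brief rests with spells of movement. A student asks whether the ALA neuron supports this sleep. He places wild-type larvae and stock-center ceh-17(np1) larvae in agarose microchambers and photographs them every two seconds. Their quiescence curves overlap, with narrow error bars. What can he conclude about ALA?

He can conclude only that these two strains have similar total quiescence. Narrow error bars say nothing about other mutations, and this stock also carries fln-2(ot611). Outcrossed ceh-17 mutants sleep less during lethargus, so the stock's background conceals a deficit.

The decisive work is genetic. He should genotype fln-2 in both strains and the crossing males, backcross to verified wild type, and select np1 homozygotes without ot611. He should then image all three lines together and calculate quiescent frames divided by total frames in ten-minute windows. A deficit confined to the outcrossed line indicates a modifier. Only reintroducing ot611 alone would establish that it is the one responsible.

He should also fit this mixed model:

sleep bout duration ~ preceding motion duration × genotype + (1 | animal)

The interaction tests whether mutants lengthen sleep after prolonged movement as wild type does. Both stock and outcrossed mutants are impaired in this respect.

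Finally, because ceh-17 is also expressed in SIA neurons, a claim about ALA needs a cell-specific test such as ablation.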